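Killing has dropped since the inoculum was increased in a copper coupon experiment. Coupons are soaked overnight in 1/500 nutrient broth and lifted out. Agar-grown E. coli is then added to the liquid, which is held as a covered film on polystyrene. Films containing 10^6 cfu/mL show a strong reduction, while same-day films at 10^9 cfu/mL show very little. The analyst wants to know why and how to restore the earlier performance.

The extra cells are probably binding the available copper. That explanation can fail for films resting on the metal itself, where killing may barely depend on density, although reports conflict and it needs checking locally. Here the coupons were removed before inoculation, leaving a fixed dose with no replenishment or metal contact. Return to 10^6 cfu/mL, keep pre-culture and timing unchanged, and plate a larger volume if colonies are scarce. Confirm that the kill returns by calculating log10(control count / treated count) against matched copper-free films.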